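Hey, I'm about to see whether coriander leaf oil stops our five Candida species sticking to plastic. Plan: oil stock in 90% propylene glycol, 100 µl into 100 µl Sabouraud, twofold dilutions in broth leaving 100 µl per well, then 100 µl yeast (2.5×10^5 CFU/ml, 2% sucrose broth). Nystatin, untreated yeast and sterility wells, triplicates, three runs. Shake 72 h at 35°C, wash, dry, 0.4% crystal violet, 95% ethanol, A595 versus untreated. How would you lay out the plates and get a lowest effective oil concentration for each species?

Picture our yeast landing in the first well. Two halvings leave it in 22.5% propylene glycol, with its neighbours in about 11%, 5.6%, 2.8% and 1.4%. It loses water, then glycol enters and disturbs its membranes for three days. Roughly 10% can substantially inhibit Candida, and less may affect attachment. Because oil and glycol dilute together, comparison with untreated yeast would credit both effects to the oil.

Our cell also meets vapour from stronger wells, which could depress nearby controls. And if it never multiplies, it leaves little to stain, even if it sticks normally.

We should therefore expect the first two wells to look inhibited even without oil, and change the layout. Let's use one sealed plate per species, with ten dilutions across: three rows of oil, three of matching glycol alone, one of cell-free oil blanks and one of nystatin. The last two columns hold untreated and sterility wells, and a separate untreated plate checks for vapour effects. We read turbidity before washing to flag growth inhibition.

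Our endpoint is the lowest oil concentration reducing blank-corrected A595 by a preset amount, say 50%, against matched glycol, provided that glycol control resembles untreated yeast. Otherwise, we need a stronger oil stock, keeping final glycol around 1% throughout.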